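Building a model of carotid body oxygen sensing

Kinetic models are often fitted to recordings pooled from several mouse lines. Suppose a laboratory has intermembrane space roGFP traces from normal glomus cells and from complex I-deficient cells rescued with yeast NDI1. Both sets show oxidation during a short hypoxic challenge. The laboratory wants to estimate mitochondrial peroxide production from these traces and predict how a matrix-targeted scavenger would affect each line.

An intermembrane trace registers oxidant that reaches the probe, wherever it was made. In normal glomus cells, hypoxia oxidizes this space while matrix oxidants decline. In cells carrying NDI1, both compartments become more oxidized. The likely reason is that accumulated reduced ubiquinone stalls this matrix-facing enzyme, whose leaked electrons yield peroxide that diffuses outward. A pooled fit could thus match every trace while giving the rescued matrix response the wrong sign, exactly where the scavenger acts.

Obtain matrix roGFP recordings before fitting anything, using cells free of other GFP. For each cell, compute the background-corrected ratio R = F400/F484 and then ΔR = R(hypoxia) − R(baseline). Accept recordings that recover on reoxygenation and respond to 0.1 mM hydrogen peroxide.

If matrix ΔR is negative in normal cells and positive after rescue, fit the lines separately and give the rescued line an additional matrix source. Allow that source in any NDI1 line, even one retaining complex I. Because the mechanism is inferred from limited evidence, treat the scavenger predictions as hypotheses to test.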